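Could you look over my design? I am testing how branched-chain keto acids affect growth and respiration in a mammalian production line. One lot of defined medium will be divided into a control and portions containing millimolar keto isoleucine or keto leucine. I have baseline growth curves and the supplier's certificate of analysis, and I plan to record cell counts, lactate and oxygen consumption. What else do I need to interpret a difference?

Add a riboflavin assay on every finished medium before you inoculate. The certificate describes the lot before supplementation, and these keto acids can hasten riboflavin's breakdown. Around 10 mM keto isoleucine, half or more may disappear from fresh medium. Respiration depends on cofactors made from this vitamin, so a shortage could pass for a direct effect of your additive. Thiamine, although it forms adducts, remains essentially undepleted.

Measure intact riboflavin, because its breakdown products may be invisible, and use standard addition to rule out ion suppression in LC-MS. Record pH, osmolality and keto acid concentration too. Next, hold cell-free samples as you will hold the working media, assay them again, and choose hold times accordingly. The loss is poorly characterized, and your formulation may behave differently.

Where the gap exceeds assay scatter, top up riboflavin or add a control with equally little, verifying either by assay. Then see whether the growth or oxygen response survives restoring the vitamin. Should you later calculate uptake, start from each medium's own measured concentration.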